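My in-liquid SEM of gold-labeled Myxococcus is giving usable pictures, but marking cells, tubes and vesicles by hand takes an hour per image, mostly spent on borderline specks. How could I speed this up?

Stop judging borderline specks individually. Set a fixed rule, let software apply it, and review only obvious mistakes.

- Gold alone can leave vesicles indistinct, so first test whether a membrane counterstain makes them clearer on one dish. Use modified NCMIR staining (osmium, thiocarbohydrazide, osmium, uranyl acetate, lead) after enhancement.
- Train ilastik's pixel classifier on five to ten varied images, marking cells, tubes, vesicles and background. Labkit is a good alternative within Fiji.
- Batch-process the results in Fiji, skeletonizing tubes for length and filtering vesicles by size, roundness and brightness.
- Set cutoffs using identically stained, cell-free dishes, which show what stray gold and precipitate look like.
- Put borderline objects in an automatic "uncertain" class, and check whether your conclusion holds with and without them. If it doesn't, image a subset at higher magnification.

Validate against hand-marked images that you didn't train on, and keep enhancement time and imaging settings constant. After a day or so of software setup, expect minutes per image.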